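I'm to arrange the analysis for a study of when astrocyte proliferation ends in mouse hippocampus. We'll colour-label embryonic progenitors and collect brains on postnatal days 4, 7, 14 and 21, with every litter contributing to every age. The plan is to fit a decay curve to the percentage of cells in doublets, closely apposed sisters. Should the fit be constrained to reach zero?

Litter differences shouldn't masquerade as age effects, since each litter spans the series. I'm less comfortable using occupancy of a state to time entry into it. Occupancy also depends on how soon the occupants leave. Bacteria that frequently escape from macrophages into surrounding antibiotic look like poor survivors, simply because fewer stay inside to be counted.

My equivalent of escape is sisters moving apart. If that slows with age, pairs will outlast the proliferation that made them, and forcing the curve to zero will put the endpoint too late.

In cortex, doublets remain at about 20% of labelled astrocytes on days 4, 7 and 21, despite division nearly stopping. Many later sisters apparently stall together, so doublets don't reliably mean recent division. I can only suspect this in hippocampus. I'll leave the plateau free and stain every age for the cell-cycle marker Ki67. If pairs persist here too, doublets should level off as Ki67 disappears. I'll take the end of proliferation from the Ki67 curve.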